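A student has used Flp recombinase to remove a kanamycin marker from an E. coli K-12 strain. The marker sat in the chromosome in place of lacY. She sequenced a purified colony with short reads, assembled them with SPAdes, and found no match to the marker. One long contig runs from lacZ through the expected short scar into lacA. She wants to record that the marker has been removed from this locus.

An assembly arises when reads are broken into overlapping words, joined in a graph, and simplified into contigs. Simplification discards sequence, so an empty search has two possible origins: the DNA was missing from the reads, or the assembler dropped it.

For a free plasmid, those origins can look identical. It is a separate molecule, and it can disappear from both contigs and final graph while the chromosome assembles perfectly. A plasmid negative therefore has to be checked in the reads.

This marker, however, had a known chromosomal address. If it remained there, the sequence would run from the left flank through the marker to the right flank. If it was excised, the flanks would meet at a scar. Her contig shows the second arrangement, so her conclusion rests on a junction that was actually assembled.

The usual reading holds. She should align the contig to the intended sequence, confirm that the scar and both flanks match without gaps or undetermined bases, and record the marker as removed from the locus.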